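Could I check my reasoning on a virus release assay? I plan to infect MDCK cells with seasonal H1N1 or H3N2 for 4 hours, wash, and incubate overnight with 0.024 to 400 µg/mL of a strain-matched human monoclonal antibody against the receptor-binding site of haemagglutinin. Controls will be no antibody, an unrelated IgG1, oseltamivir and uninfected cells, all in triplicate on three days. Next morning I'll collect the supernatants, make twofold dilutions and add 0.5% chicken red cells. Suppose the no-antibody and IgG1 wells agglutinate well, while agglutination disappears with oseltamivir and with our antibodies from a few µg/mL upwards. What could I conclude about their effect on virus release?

The quantity of interest is released virus, but the number recorded is the last dilution that cross-links red cells. After the wash, new virions bud into medium containing antibody. Some may remain tethered to cells and be left behind, which would be true release inhibition. Others escape, become coated or clumped by antibody, and are collected together with the remaining free antibody.

That carryover is the main problem. An antibody against the receptor-binding site blocks the very site needed to bind red cells, so the readout becomes a haemagglutination inhibition test. Such antibodies commonly inhibit at roughly 0.1 to a few µg/mL, enough to explain the entire result. Dilution is unlikely to rescue it, because virus is diluted alongside antibody and tightly bound IgG dissociates slowly. The unrelated IgG1 cannot reveal this masking, and oseltamivir shows only that the assay responds to a drug that generally leaves haemagglutinin free.

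A second risk is that, if trypsin permits further infection cycles, neutralisation will reduce the number of producing cells. Overnight, this could matter substantially at low multiplicity.

The result would therefore support no conclusion about whether the antibodies inhibit release, since agglutination would probably disappear even with normal release. Adding each antibody concentration to harvested no-antibody supernatant would demonstrate the interference. Release should instead be measured under single-cycle conditions, using a denaturing immunoblot for NP or M1, or RT-qPCR, on both supernatant and cells, checking that clarification does not remove aggregates. Less extracellular virus despite comparable cellular production would support release inhibition.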